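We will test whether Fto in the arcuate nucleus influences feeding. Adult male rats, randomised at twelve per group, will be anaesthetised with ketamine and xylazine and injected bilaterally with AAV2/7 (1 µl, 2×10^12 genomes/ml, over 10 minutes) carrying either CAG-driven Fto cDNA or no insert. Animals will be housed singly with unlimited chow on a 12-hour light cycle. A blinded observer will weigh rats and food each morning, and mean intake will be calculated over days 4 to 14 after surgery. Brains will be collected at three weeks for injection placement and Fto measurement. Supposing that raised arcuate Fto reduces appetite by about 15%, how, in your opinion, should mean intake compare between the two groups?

The comparison depends on the vector being active during days 4 to 14. Capsid 7 transduces neurons efficiently, and CAG-driven expression typically appears within several days and builds over the following weeks. Fading is no concern, since AAV episomes persist in neurons for months. The earliest days may show only a partial effect, but even if three of the eleven days showed none, a 15% reduction would still average about 11%. Both groups share surgical recovery and vector exposure, so neither should bias the comparison. Mean intake should therefore be lower in the Fto rats, by roughly 10 to 15%, or about 3 g daily if controls eat 25 g.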